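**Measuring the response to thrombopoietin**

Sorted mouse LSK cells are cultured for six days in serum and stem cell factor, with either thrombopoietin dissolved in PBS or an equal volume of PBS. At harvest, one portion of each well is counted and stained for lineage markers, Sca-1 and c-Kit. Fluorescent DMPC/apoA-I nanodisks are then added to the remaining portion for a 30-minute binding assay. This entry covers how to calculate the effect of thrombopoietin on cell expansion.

Nanodisks complicate growth measurements when cells are cultured with them for days. Even without cargo, they can raise total and LSK numbers with no detectable β-catenin stabilization, despite HDL's suppressive effects in vivo or under LDL stimulation. The evidence is limited, but such cultures need matched empty-disk wells to check.

Here, the disks are added after growth has ended, and the counted cells never meet them. They cannot have contributed to expansion, so PBS is the correct control and the ordinary comparison applies.

1. Seed equal numbers from one sort into both conditions. This prevents differences in starting material from appearing as a response.
2. Feed both conditions on the same schedule with the same serum lot, replacing thrombopoietin or PBS each time. The cytokine should be the only difference.
3. Harvest each well completely, record its volume, and count viable cells. Scale the count to the whole well, so that setting cells aside for binding does not lower the apparent yield.
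4. Apply the same viability, singlet and LSK gates to both conditions. Moving the gates would change the fraction without any biological cause.
5. Multiply the viable total by the LSK fraction of viable cells, and report both counts. LSK numbers can rise even while their percentage falls.
6. Average replicate wells, then divide the thrombopoietin value by the PBS value within each experiment. This ratio is the cytokine's effect and needs no carrier adjustment.
7. Repeat with independent sorts and use a paired comparison, such as a paired test on log counts. Pairing accounts for differences in baseline growth.
8. Report the outcome as a change in total and phenotypic LSK cells. Surface markers do not establish stem cell function, which requires transplantation.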